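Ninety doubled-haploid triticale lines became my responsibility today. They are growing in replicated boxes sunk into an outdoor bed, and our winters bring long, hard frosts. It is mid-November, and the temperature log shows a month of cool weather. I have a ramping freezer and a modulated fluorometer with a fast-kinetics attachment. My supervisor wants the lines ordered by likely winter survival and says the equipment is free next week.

Next week is too soon, because newly hardened leaves track survival weakly on any instrument. I will book February, after prolonged frost but before growth resumes.

I need ten unblemished leaves per line, taken across boxes and bagged with ice. They will go from 0 to −18 °C in darkness, stay there four hours, and return to 2 °C, at 1.5 °C per hour both ways. After 30 dark minutes at room temperature, the attachment must capture Fo, F300 (300 µs), FJ (2 ms) and Fm during a saturating flash.

With φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo), I will favor high trapping (φPo × Fo), electron transport (trapping × (1 − VJ)) and reaction-center densities (φPo × VJ/Mo, times Fo or Fm).

Across line means, all four should correlate negatively with dissipation (Fo minus trapping). Otherwise I will resample later. That check has thin support, so my finalists also get regrowth tests.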